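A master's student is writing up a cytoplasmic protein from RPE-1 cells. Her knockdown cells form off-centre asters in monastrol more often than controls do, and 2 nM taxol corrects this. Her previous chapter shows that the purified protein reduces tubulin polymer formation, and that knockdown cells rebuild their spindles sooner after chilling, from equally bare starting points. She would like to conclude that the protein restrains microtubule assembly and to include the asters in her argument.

**Question 1. When would asters like these be a poor basis for calling a protein an inhibitor, and is that the case here?**

They are a poor basis when nothing else establishes direction. Removing a protein that helps assembly can give the same off-centre shape and the same correction by taxol. This student, however, has two independent results. The protein opposes polymerisation in a tube, and cells regrow spindles sooner without it. The equally bare starting points also exclude a head start from cold-resistant remnants. Her cellular and biochemical findings agree, so the conventional conclusion is sound.

**Question 2. How should she prepare the aster figure?**

She should follow the ordinary procedure. Control and knockdown cells each receive three hours of 70 µM monastrol, either alone or with 2 nM taxol. She fixes them, stains tubulin and DNA, and classifies the asters without knowing which sample she is viewing. For each independent repeat, she calculates the percentage of asymmetry as 100 × asymmetric monoasters / all monoasters. She then plots the four conditions together, showing both the rise after knockdown and its reversal. Finally, she refers the reader to her polymerisation and regrowth curves for the direction of the effect. She has no need to repeat those experiments.

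**Question 3. What can the thesis say?**

It can say that the protein restrains microtubule assembly and that the asters support a role in spindle dynamics. A further claim about the speed of individual plus ends would require EB3 tracking in mitosis, because her bulk measurements combine nucleation, elongation and stability. Her present conclusion makes no such claim.

She should also mention that laboratories report mixed results on what aster shape indicates, and that nobody knows how often it misleads. Anyone using another protein or cell line should check it against independent assays, as she has.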